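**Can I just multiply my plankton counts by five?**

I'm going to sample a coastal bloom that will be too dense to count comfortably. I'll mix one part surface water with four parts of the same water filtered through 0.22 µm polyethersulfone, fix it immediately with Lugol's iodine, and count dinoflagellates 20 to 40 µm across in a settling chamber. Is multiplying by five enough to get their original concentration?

Yes, multiply by five. Filtered seawater upsets that arithmetic when you are counting heterotrophic prokaryotes, because about a tenth of those pass such a filter, particularly the smaller kinds. For that work, you would count the filtrate and add its cells to the starting abundance. Your targets are dinoflagellates roughly a hundred times wider than the pore rating, and any bacteria in the diluent never enter your tally. Every cell you score comes from the unfiltered fifth, so apply the ordinary dilution factor and report the result.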